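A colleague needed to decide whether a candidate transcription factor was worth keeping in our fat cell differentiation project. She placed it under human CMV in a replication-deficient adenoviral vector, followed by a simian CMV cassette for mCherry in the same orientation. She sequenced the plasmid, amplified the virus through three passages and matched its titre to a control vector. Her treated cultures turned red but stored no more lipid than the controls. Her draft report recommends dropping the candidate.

The recommendation should wait, because the cells may have received very little of the candidate gene. Human and simian CMV look comfortably different at roughly 61% identity, yet they can recombine during virus growth. Three passages can be enough for the DNA between them to become scarce. The resulting virus still grows and expresses mCherry, and the bacterial plasmid can remain correct, so all her checks could pass on a largely deleted stock.

She should take the following steps.

1. Draw the expected deletion product, with a single hybrid promoter directly ahead of mCherry. Select digests that separate this from the intended genome, including one that cuts out the candidate gene.

2. Purify virus from the passage used on the cultures, extract its DNA and run those digests next to the parental plasmid. Look for unexpected bands and for fading of the candidate fragment against the backbone fragments.

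3. Measure candidate and backbone copies by quantitative PCR. Divide their ratio in the virus by their ratio in the plasmid. Multiplying the applied genome dose by this fraction gives the largest intact dose the cultures could have received.

4. If deletion is substantial, rebuild with human CMV and human EF1α, each with a different polyadenylation signal. Removing the promoter homology matters most and is worth some loss of expression. Changing polyadenylation signals alone will not protect the gene. Two single-cassette vectors at a titrated ratio are an alternative if she does not need every red cell to carry the candidate.

5. Check the new stock in the same way, confirm the candidate protein and repeat the lipid assay.

Evidence for both the instability and the remedy covers very few constructs, so her own DNA measurements must settle the matter. A negative lipid result counts against the candidate only once its delivery is established.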